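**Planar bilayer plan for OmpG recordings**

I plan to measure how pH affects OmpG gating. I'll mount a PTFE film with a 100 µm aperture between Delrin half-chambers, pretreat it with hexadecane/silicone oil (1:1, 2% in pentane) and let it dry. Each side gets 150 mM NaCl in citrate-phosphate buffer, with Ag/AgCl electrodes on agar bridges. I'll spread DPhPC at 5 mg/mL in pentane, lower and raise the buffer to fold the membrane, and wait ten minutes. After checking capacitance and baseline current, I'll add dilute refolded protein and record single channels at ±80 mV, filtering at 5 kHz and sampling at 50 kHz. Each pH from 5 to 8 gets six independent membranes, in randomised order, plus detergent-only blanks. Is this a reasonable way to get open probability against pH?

Open probability here depends on one folded protein reaching a sound membrane and giving distinguishable current levels, so I begin with the membrane. Pentane evaporates readily, and the ten-minute wait allows for that. Hexadecane and silicone oil remain, and I wonder whether they could thicken the bilayer or alter gating. At this dilution they should mostly form the supporting rim around the aperture, and the capacitance check would expose a thick, oily film. OmpG also gates mainly through a loop outside the membrane core. DPhPC should stay stable and essentially neutral from pH 5 to 8.

Some protein will aggregate or stick to the chamber as its detergent is diluted, but that reduces insertion frequency without entering the calculation for a single channel. Multiple insertions would appear as additional current steps, and the blanks address detergent artefacts. OmpG can insert in either direction, but recording both polarities lets its asymmetric gating reveal the orientation.

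Is 150 mM salt enough? My rough estimate is 10 to 20 pA of open current at 80 mV, against roughly 1 to 2 pA of noise at 5 kHz, which should separate the states. The filter will hide closures shorter than several tens of microseconds. That matters more for event rates than for time spent open, and 50 kHz sampling is ample. The voltage should also be low enough to avoid most prolonged voltage-driven closure.

Citrate-phosphate covers the pH range, and the agar bridges isolate the electrodes from it. Its ionic strength varies with pH, which could shift conductance and slightly change loop electrostatics. At ordinary dilute buffer concentrations, however, the NaCl limits that variation, and occupancy is measured against each channel's own current levels. Fresh membranes at each pH prevent carryover.

I would go ahead as planned. I am fairly confident that this will give a sound curve of open probability against pH under these conditions, with only a small risk of bias from unresolved flickers.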